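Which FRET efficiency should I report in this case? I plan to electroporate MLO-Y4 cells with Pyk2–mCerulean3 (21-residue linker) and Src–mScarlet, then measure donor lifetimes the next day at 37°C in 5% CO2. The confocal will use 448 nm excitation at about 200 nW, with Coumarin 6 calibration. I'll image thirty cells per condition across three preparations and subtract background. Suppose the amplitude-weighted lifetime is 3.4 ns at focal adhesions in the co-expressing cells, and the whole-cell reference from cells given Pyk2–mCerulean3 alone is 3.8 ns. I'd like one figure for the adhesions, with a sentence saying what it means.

The direct calculation is E = 1 − 3.4/3.8, or about 11%, and amplitude-weighted lifetimes are the right ones to use for it.

What could undo this is that you are comparing adhesions with a whole-cell reference, so the donor might have a shorter lifetime at adhesions even without an acceptor. Their dense protein raises the refractive index, and lifetime varies roughly with its inverse square. Explaining the full 0.4 ns, however, would require a rise from about 1.37 to 1.45 throughout the fluorophore's optical surroundings, which is implausible for such a thin structure. A realistic shift is roughly 0.1 ns or less, trimming the efficiency by two or three points at most. Energy transfer between clustered mCerulean3 molecules should leave their lifetime essentially unchanged.

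The direct reading holds, so I would write: “Apparent FRET efficiency at focal adhesions was about 11% relative to whole-cell donor-only controls, averaged over bound and unbound Pyk2, indicating that some Pyk2 lies close enough to Src to bring their tags within roughly 10 nm.”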